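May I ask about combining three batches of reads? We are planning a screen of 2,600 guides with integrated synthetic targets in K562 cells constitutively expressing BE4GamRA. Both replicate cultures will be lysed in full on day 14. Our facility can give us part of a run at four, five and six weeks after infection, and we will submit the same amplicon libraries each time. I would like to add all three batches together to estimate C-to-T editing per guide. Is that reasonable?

Add all three batches together, including the one from week six. They are repeated readings of the same material, and combining them gives you greater depth.

Late data become a problem when leukemia cells expressing this editor stay in culture. From about three weeks after infection, average editing falls and replicates agree less, even at maintained coverage, because the edited fraction depends on which cells go on multiplying. That is why late harvests are left out in favor of days 10–17.

Your cells stop multiplying when you lyse them on day 14, inside that window. From then on, neither harm from the editor nor the growth of a weakly expressing subclone can alter the sample. The later dates belong only to the facility's calendar.

Process the runs as you normally would. For each guide, sum the edited reads and the total reads from all three runs within each replicate, apply your usual read filter and replicate comparison, and report the combined edited fraction as day 14 editing.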